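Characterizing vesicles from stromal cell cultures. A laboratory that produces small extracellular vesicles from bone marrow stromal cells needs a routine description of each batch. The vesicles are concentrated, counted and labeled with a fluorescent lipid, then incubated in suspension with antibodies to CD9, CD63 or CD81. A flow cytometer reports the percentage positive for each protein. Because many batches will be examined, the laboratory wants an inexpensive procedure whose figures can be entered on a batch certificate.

The customary economy is to use the smallest convenient reaction and titrate the antibody until the signal levels off. This can conceal a large undercount of one marker. At fixed antibody concentration and vesicle number, moving from 100 to 25 µL can reduce CD63 positivity to about a quarter while sparing CD81 and CD9. Twice the antibody may fail to correct it, whereas fewer vesicles can help. Volume and input must therefore be established for every antibody.

1. Set starting reactions for 10^7 vesicles: CD63 at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL, and CD9 at 2.5 µg/mL in 25 µL. Concentration in µg/mL times volume in µL gives nanograms, here 1,000, 125 and 62.5.
2. Around these, cross 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles at both volumes. Include isotypes at each concentration, since background can grow with dose.
3. Incubate with mixing for 45 minutes at room temperature, protected from light.
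4. Clear free antibody with a 300 kDa filter. Alternatively, fix the stained vesicles in 4% paraformaldehyde for 30 minutes and wash at 500 × g for 20 minutes, counting before and after to verify recovery at so low a speed. Fixing first can depress CD63 and inflate CD9.
5. Trigger on the lipid dye and hold aborted events under 5%. Counts should track dilution, and positives should vanish in detergent and be scarce with antibody alone.
6. Select the cheapest reaction that gains no positive percentage from added antibody, added volume or reduced input. Intensity is unsuitable for this decision because it may not move.
7. If a marker needs the large volume, try scaling vesicles and volume down together, and verify agreement with the full reaction.

The starting amounts derive from one melanoma line and one antibody per marker, so they need confirmation for stromal vesicles. They are not established for bead capture. Larger volumes and overnight incubation remain untested, and a certificate should not claim complete CD63 labeling.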